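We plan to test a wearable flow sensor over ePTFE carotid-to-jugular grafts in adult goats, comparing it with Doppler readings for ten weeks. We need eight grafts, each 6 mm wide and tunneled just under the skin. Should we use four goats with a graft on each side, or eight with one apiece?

Best answer: Your first option alters both routes out of a vital organ. Losing one of two routes is often tolerated because the other takes the load, but that protection disappears when the same injury reaches both.

Here the routes are the jugulars, and grafts tend to narrow the vein near the join. Collaterals may not keep up, so you could lose a goat and two sensor records at once.

In goats, bilateral grafts, ordinary ePTFE included, can narrow both outflows within about four weeks and cause brain edema requiring euthanasia. Use eight animals, randomize the side, and leave the opposite jugular untouched. This should protect drainage, although the grafted vein may still narrow. Experience differs between labs, so check your own animals by scanning both veins weekly. If both narrow, the brain is your first concern: call the veterinarian promptly, however good the flow looks.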